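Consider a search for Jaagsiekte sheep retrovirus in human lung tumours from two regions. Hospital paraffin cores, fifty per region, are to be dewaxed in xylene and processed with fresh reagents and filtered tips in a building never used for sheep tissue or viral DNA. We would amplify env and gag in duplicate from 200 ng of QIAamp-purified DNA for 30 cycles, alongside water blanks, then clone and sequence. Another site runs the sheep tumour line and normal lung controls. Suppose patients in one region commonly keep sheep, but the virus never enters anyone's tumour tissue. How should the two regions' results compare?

If the virus never enters the tumours, a regional difference would require some other source of amplifiable sequence that tracks sheep keeping. The most relevant candidate is sheep DNA itself, which carries a few dozen endogenous relatives of Jaagsiekte virus that some gag and env primers also recognize. Sheep keepers inhale animal dust, so a trace could reach their airways. It would then have to escape clearance and degradation, lie within the small core of tumour sampled, and survive fixation. A single 30-cycle PCR on paraffin-derived DNA probably needs roughly tens to hundreds of intact copies to give a visible band. Inhaled material is unlikely to supply that in a 200 ng aliquot.

Laboratory contamination could supply more, and could mimic geography if the regions were processed separately. Here the strong sources have been removed: the blocks come from human hospitals, the building has never handled sheep tissue or viral DNA, and the sheep tumour controls are run elsewhere. Fresh reagents, filtered tips and water blanks further reduce the chance of unnoticed carryover.

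Mispriming on human DNA, including endogenous retroviruses, is also possible, since each reaction contains about 30,000 cells' worth. Such products should occur at similar rates in both regions, however, and sequencing would identify them as human.

Both regions should therefore be negative, with an expected zero of fifty sequence-confirmed cases in each for env and gag. The water blanks and normal human lung should also be negative, while the sheep tumour line should be positive. If the normal lung control is ovine, it may amplify through its endogenous copies. Sheep keeping alone should produce no difference between the patient groups.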